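At 16,000 times gravity, extracts from mouse brains with loose plaques can look richest in soluble amyloid aggregates. At 100,000, they can look poorest, probably because plaque fragments now sink and are excluded. What a clarifying step removes helps decide the answer.

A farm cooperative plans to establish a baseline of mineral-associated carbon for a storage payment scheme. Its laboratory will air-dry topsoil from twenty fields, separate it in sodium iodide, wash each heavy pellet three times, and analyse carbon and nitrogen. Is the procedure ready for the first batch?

Here too, something is removed before a figure is reported for the whole, and any target that travels with it goes uncredited. The washes stand in for the harder spin, although the chemistry differs. As salt is diluted, sodium-coated particles probably disperse and release organic matter. The baseline would be low, by different amounts in different fields.

The procedure needs changing, since three washes forfeit about a tenth of total soil carbon. Adjusting the centrifuge, as one might for brain extracts, will not recover dissolved material. The laboratory should first establish that its iodide carries no carbon or nitrogen. It should then siphon off the liquid, dry each pellet unwashed near 50 °C, and weigh and grind it with the residue. Concentration times that salt-inclusive weight, divided by starting dry soil weight, gives the baseline.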